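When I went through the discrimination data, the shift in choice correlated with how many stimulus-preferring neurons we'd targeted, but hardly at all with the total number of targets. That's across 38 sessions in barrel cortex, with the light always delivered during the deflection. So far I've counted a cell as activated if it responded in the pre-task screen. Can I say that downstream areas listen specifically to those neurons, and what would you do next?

Not yet. You can say that the choice shift scales with the number of stimulus-preferring neurons targeted, which fits selective readout. The main alternative is that those cells were simply driven more effectively. In layer 2/3, cells well driven by a deflection keep roughly their full light response, while the inhibition it recruits tends to cut that response in untuned and oppositely tuned cells. Those cells can pass a pre-task screen yet add less during the task, so your total may overcount effective targets.

I'd first recount activation from the task itself, comparing light and no-light trials at the same deflection, in a window before licking. Compare each group's increase with its light-only response to see whether your non-preferring cells lose more. Include untargeted neurons, since local recruitment or suppression could carry the effect. Then model choice shift against added activity in preferring and non-preferring cells together, accounting for mouse, and test the difference between the slopes directly. Check that total target number varied enough to reveal an effect, too.

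The decisive experiment is to interleave preferring and non-preferring ensembles within sessions, perhaps 20 cells each, matched for spatial spread and for activity added during the deflection. The non-preferring cells may need more light to match. Use near-threshold stimuli, where choice is most sensitive, and aim for 50 to 100 trials per condition per session across several mice. If you have cells preferring the other stimulus, add that ensemble, because a reversed shift is particularly persuasive.

If the difference survives matching, you can claim that these neurons' influence on choice depends on their tuning. Saying which area listens will take downstream recordings.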